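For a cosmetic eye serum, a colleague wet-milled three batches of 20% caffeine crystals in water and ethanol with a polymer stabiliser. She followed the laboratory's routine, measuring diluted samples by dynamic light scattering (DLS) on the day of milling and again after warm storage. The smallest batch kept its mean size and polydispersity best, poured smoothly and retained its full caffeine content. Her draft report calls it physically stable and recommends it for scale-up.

The recommendation is premature, because nobody has looked at the crystals. For now, the report can say only that mean size changed little and crystal growth was not assessed.

Caffeine dissolves appreciably in this vehicle. Its finest particles can therefore dissolve and supply a few long needles, which settle or miss the aliquot taken for DLS. The remaining nanoparticles still give a reassuring reading, and total caffeine stays the same. Heat speeds the process, so her chosen batch could be the worst.

She should remake the batches and view each one, mixed but undiluted, under a light microscope at 200× and 500×. Slides must stay wet, since drying can itself produce crystals. Any needle longer than 2 µm fails the batch. Those that pass should spend ten days sealed at room temperature and 40 °C before a second inspection.

She can then choose among the needle-free batches, or try gentler milling and more steric polymer if none survives. Evidence for this screen is narrow and comes from another compound, so she should verify her choice in repeat batches and the serum itself.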